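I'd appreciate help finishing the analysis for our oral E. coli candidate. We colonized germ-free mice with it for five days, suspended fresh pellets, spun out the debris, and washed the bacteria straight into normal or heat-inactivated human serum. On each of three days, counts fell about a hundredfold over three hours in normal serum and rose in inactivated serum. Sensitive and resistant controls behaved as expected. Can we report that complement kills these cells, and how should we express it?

Yes, you can. Apparent killing can mislead when bacteria were first grown in rich broth, because they may survive serum after growth in minimal medium or the gut. Your cells went directly from feces into serum, so no culture medium shaped their response, and you need no M9 stand-in.

Analyze the counts as usual. Calculate F = CFU(t)/CFU(0), which is about 0.01 in your normal serum, and give complement's contribution as log₁₀(F in inactivated serum/F in normal serum). Show each day's values, and report that the candidate, as recovered from singly colonized mice, is serum sensitive.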